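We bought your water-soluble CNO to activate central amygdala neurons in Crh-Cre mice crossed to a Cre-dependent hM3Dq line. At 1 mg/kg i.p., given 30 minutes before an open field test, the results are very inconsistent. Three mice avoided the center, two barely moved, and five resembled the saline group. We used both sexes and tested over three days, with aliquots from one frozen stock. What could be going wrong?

My best bet is that you're activating much more than the central amygdala. Crossing Crh-Cre to an hM3Dq line puts the receptor in Crh-lineage cells throughout the animal, including the hypothalamic PVN, BNST and brainstem. Systemic CNO reaches all of them, so stress hormone release and motor effects can muddle the open field. The fix is to inject a Cre-dependent hM3Dq AAV bilaterally into the CeA of Crh-Cre mice, about 200 nL per side, and wait three to four weeks. Local CNO through cannulas is the fallback for your existing mice.

Next is variable expression, including germline recombination. Regenotype all ten, test for the recombined allele, and stain for the receptor's tag and Fos 90 minutes after CNO. This is your most informative check, since widespread activation in the immobile mice or absent receptor in nonresponders would explain the split.

Dose may contribute, because 1 mg/kg can be strong for hM3Dq. Pilot 0.1, 0.3 and 1 mg/kg, including Cre-negative littermates given CNO to catch off-target effects. Check your videos for freezing versus sluggishness, since center time means little in immobile mice.

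Finally, plot the results by sex, day and test order, and balance those next time. One frozen stock is an unlikely cause unless responses faded across days or aliquots precipitated, but making it fresh daily removes that doubt.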